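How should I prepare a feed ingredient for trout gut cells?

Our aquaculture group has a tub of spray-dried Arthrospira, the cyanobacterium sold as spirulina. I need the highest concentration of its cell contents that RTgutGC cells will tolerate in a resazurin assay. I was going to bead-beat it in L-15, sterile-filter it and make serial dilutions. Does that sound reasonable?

Rinse the biomass twice before bead-beating. Each time, suspend it gently at 10% w/v in isotonic L-15, spin just enough to pellet it and collect the supernatant. Then refill, disrupt cold and titrate beside an unrinsed preparation.

Cultivation residues dry onto the powder and, once dissolved, pass straight through your filter. They can make the cell contents seem many times more harmful than they are. Salts are only the suspected culprit, and the benefit for trout cells is uncertain, so test the rinses for toxicity and for leaked protein and pigment.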